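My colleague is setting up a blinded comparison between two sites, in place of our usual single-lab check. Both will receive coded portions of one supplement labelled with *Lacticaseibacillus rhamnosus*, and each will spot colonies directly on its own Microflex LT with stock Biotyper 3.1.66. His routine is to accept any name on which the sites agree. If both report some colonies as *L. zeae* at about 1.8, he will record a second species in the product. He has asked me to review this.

Agreement would not establish a second species, because both sites share the same weakness. With that preparation, instrument and library, some supplement isolates of *L. rhamnosus* are called *L. zeae* at 1.700–1.999, and the correct species is left off the best matches. Blinding does nothing to prevent it. He should class those colonies as probable *L. rhamnosus* and test them first by PCR with PrI/RhaII, which amplifies that species but not *L. zeae*. Nearly all should be positive. After confirmation by a second species-specific PCR, he should record them as the labelled organism.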